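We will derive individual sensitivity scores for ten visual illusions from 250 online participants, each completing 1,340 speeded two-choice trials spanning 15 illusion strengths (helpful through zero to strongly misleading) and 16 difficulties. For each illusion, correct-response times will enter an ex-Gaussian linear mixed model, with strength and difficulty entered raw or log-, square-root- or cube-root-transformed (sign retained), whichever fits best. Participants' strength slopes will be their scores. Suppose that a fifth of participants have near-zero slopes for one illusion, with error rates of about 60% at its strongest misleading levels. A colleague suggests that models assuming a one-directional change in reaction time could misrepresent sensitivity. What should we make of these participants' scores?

Consider what one of these participants experiences from trial to trial. When the illusion helps, the answer looks obvious and comes quickly. When it moderately opposes the true difference, the alternatives look alike and the person hesitates. When it is strong enough to overturn that difference, the wrong answer starts to look obvious, and responses speed up again. Reaction time should therefore peak near the point where the illusion cancels the real difference, and a more susceptible person reaches that peak sooner.

Now consider which moments you measure. At the strongest levels, you discard 60% of their trials, including those on which the illusion won. What remains is enriched for easy stimuli, quick guesses and slips that happened to be correct, so the person is often no longer in the state of slow, effortful conflict that your score assumes. All your transformations are monotonic, and none can describe a rise followed by a fall. This would matter little if the peak lay beyond your range, but errors above 50% suggest that these people have reached or passed it. The downturn and the selection of trials can together flatten their slopes.

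Could they simply be disengaged? Guessing also gives flat times, and with only about nine trials per strength, one person's 60% is hard to distinguish from chance. Across roughly 50 people, however, it points to a systematic pull towards the wrong answer. Guessers would also perform near chance on helpful and zero-strength trials, which is easy to check.

Your colleague's concern applies here. These scores should not be read as low sensitivity, and the participants are probably among the most susceptible to that illusion. Plot their errors and both correct and incorrect response times against strength, allowing a nonmonotonic curve. Then score everyone from choices, using the shift in the point of subjective equality with a lapse term, or fit choices and times jointly with a diffusion model.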